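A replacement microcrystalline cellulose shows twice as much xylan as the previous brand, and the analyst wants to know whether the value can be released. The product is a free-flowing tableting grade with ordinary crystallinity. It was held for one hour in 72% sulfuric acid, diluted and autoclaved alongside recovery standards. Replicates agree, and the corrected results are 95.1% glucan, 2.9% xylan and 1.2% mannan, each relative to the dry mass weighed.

The three polymers account for 99.2% of the weighed powder, so hydrolysis was essentially complete. Xylan's share can be falsely high when a coarse, agglomerated grade only partly dissolves in an hour and glucose goes missing. That fault leaves the total well short of the starting mass, and is treated by ball-milling and a four-hour swell at room temperature. No such deficit exists here. Keep the one-hour procedure and release the result of 2.9% xylan, together with the replicate spread and the mass recovery.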